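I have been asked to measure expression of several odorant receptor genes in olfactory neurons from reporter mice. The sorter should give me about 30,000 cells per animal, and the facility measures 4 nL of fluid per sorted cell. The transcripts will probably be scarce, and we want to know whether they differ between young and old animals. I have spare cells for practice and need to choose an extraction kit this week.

These receptors have their coding sequence in a single exon, so my primers will copy genomic DNA as readily as cDNA. With scarce transcripts, a little carryover could pass for expression.

My instinct is to buy whichever kit includes DNase. However, at low input the gDNA Eliminator column in RNeasy Plus Micro removes nearly all DNA by itself, while the DNase in RNAqueous Micro can leave enough that some survives a second digest. Their yields are similar, so I will start with RNeasy. That preference rests on limited zebrafish evidence, which means I must check it in my neurons.

I will sort straight into lysis buffer, keeping the sorted volume no greater than the buffer volume. Dividing 350 µL by 4 nL allows 87,500 cells, which is ample.

For the pilot, I will make about five preparations with the removal column and five without, each from 30,000 cells. I will split every eluate and treat half with Heat&Run, a heat-labile double-strand-specific DNase that needs no cleanup.

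Then I will run qPCR on 2 ng of each RNA without reverse transcription, alongside no-template controls. One assay will target a reference gene with primers that amplify genomic DNA. The other will target the mouse B1 repeat, whose many copies reveal residue that the gene assay misses. Within each assay, the fraction remaining is about 2^(Cq untreated − Cq treated).

A weak repeat signal alone means traces, and the extra digest is optional. If the gene amplifies too, I will digest and retest.

Finally, I will check yield and integrity by high-sensitivity capillary electrophoresis, aiming for a score of at least 8. Since that mostly reflects ribosomal RNA, I will also assay both ends of one transcript in oligo-dT-primed cDNA, hoping for a 5′ delay of about one cycle or less. If the input changes, I will repeat the pilot.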